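How long should you wait before deciding that nothing is going to happen? Pharmacologists testing an inhibitor of the enzyme MTAP can see one cancer cell line respond in six days while others appear resistant. By twelve days those others can be highly sensitive too, having possibly bought time by making more enzyme.

Virologists face the question in urinary tract lining infected with BK virus. Harvested on the one-week schedule used for dividing cells, the tissue seems not to switch on its APOBEC3 defence enzymes. At three weeks they are widespread, possibly following late immune signals. In both fields, a clock borrowed from a quicker system makes a capable one look inert.

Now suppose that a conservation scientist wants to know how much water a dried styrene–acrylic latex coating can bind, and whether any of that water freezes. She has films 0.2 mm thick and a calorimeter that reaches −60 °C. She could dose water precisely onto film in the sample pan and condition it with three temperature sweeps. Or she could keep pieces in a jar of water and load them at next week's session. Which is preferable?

The first route assumes that the coating can keep pace with the instrument. Its few sweeps are the short drug exposure or early harvest, and bound water is the response that may come late. The resemblance is one of timing alone, since the delay in a polymer probably reflects water creeping inward. She risks describing the coating as less receptive to water than it is.

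For dried acrylic latex films, the advice is to immerse for about a week before loading. Wetting in the pan, even with temperature cycling, can miss freezing bound water completely and understate total bound water by roughly 15–50%. That rests on a few related formulations, so for her coating it is a reason for suspicion, which one freshly wetted set run for comparison would test. She should choose the jar, giving weighed pieces seven days in excess deionized water and weighing spares daily. If cooling then reveals no second peak around −40 to −50 °C, she should soak for longer before calling it absent.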